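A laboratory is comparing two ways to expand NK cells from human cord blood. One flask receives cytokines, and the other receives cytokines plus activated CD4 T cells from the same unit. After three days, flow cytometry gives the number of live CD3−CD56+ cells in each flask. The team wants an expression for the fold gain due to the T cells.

Suppose the mixed flask holds N NK cells, and a fraction f acquire CD3 by touching T cells. The gate reports N(1 − f). The control has no CD3 source, so its count C is complete. The measured gain is therefore (N/C)(1 − f), which is too low.

Recover N by dye-labelling NK cells before mixing and counting live, dye-positive singlets with NK markers, including those dim for CD3 or CD4. Then f = 1 − (strict count/inclusive count). Measure f for each unit, since applying this to cord blood is an extrapolation.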